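Because biological functions rely on shared equipment, a mutation seldom comes with a guarantee that only one has been removed. Unnoticed losses make the intended one look more important than it is.

The protein ATG2A holds two membranes together and passes lipids between them. Mutants designed to stop the passage of lipid can also grip poorly. When they fail to replace the normal protein in cells, lipid transfer is pronounced essential, although either defect could be responsible.

In Legionella, deleting the adaptor IcmS should reveal which proteins need its help to enter host cells. However, mutants entering stationary phase also degrade a central component of their secretion apparatus. Delivery falls generally, and cargo that never used the adaptor appears to need it.

**A worked case**

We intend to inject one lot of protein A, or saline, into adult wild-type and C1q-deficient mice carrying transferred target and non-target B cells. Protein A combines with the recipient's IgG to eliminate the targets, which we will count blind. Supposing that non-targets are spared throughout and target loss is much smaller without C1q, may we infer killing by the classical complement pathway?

This inference also rests on a mutant whose other relevant functions are unmeasured. Providing suitable IgG is a prerequisite here, as membrane contact and a working secretion apparatus were above. A lifelong immune defect may change that IgG, so identical injections could yield less potent complexes, and complement would be credited with the difference. The likeness is one of logic, since the antibody change remains unproven.

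Before naming an effector, test whether the difference persists when both strains have the same IgG available. Selecting mice with equal totals is inadequate, as activity depends on subclass. Cross genotype and challenge with supplementation, making eight groups. Use 1 mg of one polyclonal human IgG preparation intraperitoneally, 24 hours before transfer, challenge four hours after transfer, and count at 72 hours. Persistence would favour a direct contribution. If the supplemented strains respond alike, report that C1q is not required under these conditions.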